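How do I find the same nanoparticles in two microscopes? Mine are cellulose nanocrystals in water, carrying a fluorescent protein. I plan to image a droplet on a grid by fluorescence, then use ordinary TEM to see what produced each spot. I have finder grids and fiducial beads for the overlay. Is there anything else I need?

You need gelatin. As the droplet dries, crystals move independently and clump, which no bead alignment can undo. Drying beforehand dims the protein. Gelatin at about 1% holds them apart and in position, still glowing and discernible by TEM.

Combine your suspension (0.002 mg/mL) 1:1 by mass with 2% gelatin. Give it 15 minutes at 45 °C, let it cool, apply 5 µL, and blot after 2 minutes. Take the fluorescence images right away, then dry the grid for TEM without rinsing or staining. Trust an overlay only where the surrounding spots also agree.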